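Where does a missing signal go? In my reading on cultured mouse intestine, it goes out with the medium. The lining's fingerlike villi detach overnight and can take the entire detectable gene response with them, while the remaining tissue yields respectable RNA. A specimen can look sound after losing its only informative part.

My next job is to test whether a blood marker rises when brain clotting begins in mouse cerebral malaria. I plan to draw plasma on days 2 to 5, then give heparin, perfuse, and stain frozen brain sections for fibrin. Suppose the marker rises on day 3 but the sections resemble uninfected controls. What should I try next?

I would be judging the whole from what remained after washing, and no gain in sensitivity restores unattached material that has gone down the drain. My sections correspond to the leftover gut wall, and loose coagula to the villi. The brain would seem to lag behind the blood, and I might reject a good marker.

With intestine, one can spin down the medium. My outflow would mix blood from the whole body, and the clots might dissolve, so I must look in place. Early coagula in this model are mobile and transient, and my heparin and flush would probably remove them. I'll time them in living mice instead, without heparin, giving 100 µL of fluorescent fibrinogen at 1.5 mg/mL intravenously 48 and 24 hours ahead. I'll record through thinned skull for 15–45 minutes, include uninfected controls, and compare the marker's rise with the first excess of moving coagula.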